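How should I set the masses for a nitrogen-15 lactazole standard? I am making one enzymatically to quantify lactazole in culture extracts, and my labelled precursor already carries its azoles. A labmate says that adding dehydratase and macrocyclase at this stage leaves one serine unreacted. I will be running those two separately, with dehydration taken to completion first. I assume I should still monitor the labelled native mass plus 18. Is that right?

Look at minus 18 first. Your labmate's advice applies when both enzymes share the tube. The skipped serine is merely slow, and the macrocyclase apparently takes the peptide away before it reacts. Once you withhold that enzyme, the slow serine is dehydrated, and so is the one that natural lactazole retains. You get five water losses where you wanted four. The competition is inferred from endpoint products, but you can check your own outcome by looking for a loss of roughly 90 Da in the linear peptide.

Nitrogen labelling does not change the mass of water. Calculate your labelled native 2+ ion, then extract it along with the values 9.005 above and below, using windows about 0.1 m/z wide.

Neither staged route suits an internal standard, since each mainly makes a different molecule from your analyte. Take fresh labelled precursor and give it the azole enzymes, dehydratase and macrocyclase simultaneously, with their cofactors and tRNA system. Then confirm that the product coelutes with authentic lactazole and fragments the same way, allowing for the label.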